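Blotting brain extracts with the antibody 6E10 is supposed to reveal amyloid-β assemblies, including one of 56 kDa. I read, though, that mice carrying mutant human tau without human amyloid precursor can show a band at nearly that size, possibly through cross-reaction with tau. In animals carrying both, it could be logged as amyloid.

Sequencing has a counterpart. Antiviral small RNAs are tallied by length, but in LCMV infection other viral fragments overlap the chosen range of 21–23 nucleotides and pad the tally. In each case, an intruder meets the size criterion and inherits the target's name.

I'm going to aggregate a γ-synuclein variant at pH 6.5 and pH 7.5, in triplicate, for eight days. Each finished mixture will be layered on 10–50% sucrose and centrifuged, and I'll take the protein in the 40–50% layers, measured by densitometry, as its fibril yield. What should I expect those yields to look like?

I've defined my product by a window too, and a window totals everything inside it. The dense layers stand in for the band or length range, and oligomers are the possible intruder. I should expect upper limits on fibril yield. If pH shifts protein between fibrils and dense oligomers, I could wrongly conclude that it does nothing.

Whether my variant makes such oligomers needs testing, but at least one does. They reach 50% sucrose just as fibrils do, yet stay in the supernatant after 100,000g for 30 minutes in reaction buffer. I'll therefore do that spin first, taking fibril yield from the drop in dissolved protein. Then I'll run the supernatant through sucrose at 113,000g for four hours to split monomer from oligomers. Its bottom fraction should look nonfibrillar by electron microscopy, and if short fibrils remain, I'll lengthen the first spin.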